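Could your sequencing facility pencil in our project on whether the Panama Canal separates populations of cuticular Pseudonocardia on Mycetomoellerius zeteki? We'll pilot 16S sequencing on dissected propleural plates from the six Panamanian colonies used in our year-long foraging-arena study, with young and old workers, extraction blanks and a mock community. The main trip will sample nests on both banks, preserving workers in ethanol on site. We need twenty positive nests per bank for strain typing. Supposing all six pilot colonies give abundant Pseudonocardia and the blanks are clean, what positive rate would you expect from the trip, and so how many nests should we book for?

Six positives out of six give a one-sided 95% lower confidence limit of about 61%, even for a random sample of wild nests. Securing twenty positives with roughly 90% confidence takes about 25 nests per bank at a true rate of 90%, about 40 at 60%, and about 85 at 30%. The booking is thus very sensitive to a rate the pilot barely constrains.

The larger uncertainty is that these colonies have spent a year in arenas. Workers typically live for months, so most or all of those sampled will have acquired their bacteria in captivity. Even at one doubling a week, a bacterial population has time for fifty doublings, and only ten are needed for a thousandfold increase. Stable humidity, a uniform diet and reduced exposure to soil competitors could have made a rare resident abundant, and shared handling could have spread it between colonies. Wild workers may be just as heavily colonized, but even the 61% limit cannot be transferred to them.

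Clean blanks argue against reagent contamination, the mock community tests detection, and sampling both ages covers changes over a worker's life. Ethanol should preserve the DNA adequately. Together these support the method, but none measures how often wild plates carry enough Pseudonocardia for typing.

The missing number is best obtained from workers preserved at collection from about ten wild nests per bank, through a local collaborator or a short first leg, and processed identically. If nearly all are positive, about 30 to 35 nests per bank would allow for the imprecision of that small sample. If about half are positive, the number rises to 50 or 60. If only one or two per bank are positive, over a hundred would be needed and the comparison should be redesigned. Positive nests count toward the final twenty.

No field rate can be defended from the captive colonies. Pencil in those twenty wild nests first, and fix the main booking from their result.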